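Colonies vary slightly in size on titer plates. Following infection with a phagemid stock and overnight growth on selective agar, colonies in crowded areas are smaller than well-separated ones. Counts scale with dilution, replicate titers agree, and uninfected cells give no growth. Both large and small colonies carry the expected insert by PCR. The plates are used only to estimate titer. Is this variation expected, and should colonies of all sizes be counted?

Yes, this is expected, and you should count both large and small colonies. Crowded colonies compete for nutrients and so stay smaller, but each still represents one infection event. Your proportional counts, agreeing replicates, clean uninfected control and PCR results all indicate that the titration is working.

Use plates with roughly 30 to 300 distinct colonies. The titer in cfu/mL is the count multiplied by the dilution factor, divided by the volume plated in mL. Remember to include the dilution of phage into the cells. For example, if you add 10 µL of a millionfold phage dilution to 90 µL of cells and plate it all, 150 colonies means 1.5 × 10^10 cfu/mL in the stock.

The only colonies to leave out are ampicillin satellites, which are pinpoints that appear around an established colony after long incubation. Your small colonies carry the insert, so they don't fit that description.

There is no need to change anything. If the smallest are hard to see, give the plates another hour or two, and if neighbors are merging, count the next dilution.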